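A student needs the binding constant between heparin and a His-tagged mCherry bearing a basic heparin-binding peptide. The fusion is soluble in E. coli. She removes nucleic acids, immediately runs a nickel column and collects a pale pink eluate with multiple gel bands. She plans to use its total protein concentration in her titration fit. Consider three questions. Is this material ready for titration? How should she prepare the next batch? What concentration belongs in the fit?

Soluble proteins with cationic peptides can bind nickel so poorly that host proteins dominate the eluate.

**1. Is the material ready?** No. Total protein overstates the fusion concentration, and contaminants may bind heparin too. She should blot the flow-through and wash, where much of her target may have gone despite nucleic acid removal and prompt loading. A masked tag is one possible cause.

**2. How should she prepare the next batch?** The key change comes before centrifugation. She should add sarkosyl to the crude lysate at a final 0.2% and mix gently for 15–18 hours at room temperature. She then spins, filters, loads and washes, and elutes with a gradient to 500 mM imidazole, including 0.2% sarkosyl in the elution buffer. This can recover far more, cleaner protein that remains folded. Since few fusions have been tried, she should keep an untreated portion for comparison.

**3. What concentration belongs in the fit?** She should multiply total protein concentration by fractional purity and divide by molar mass. First she must dialyze away the detergent and check for clipping by gel, aggregation by dynamic light scattering, and brightness per mole.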